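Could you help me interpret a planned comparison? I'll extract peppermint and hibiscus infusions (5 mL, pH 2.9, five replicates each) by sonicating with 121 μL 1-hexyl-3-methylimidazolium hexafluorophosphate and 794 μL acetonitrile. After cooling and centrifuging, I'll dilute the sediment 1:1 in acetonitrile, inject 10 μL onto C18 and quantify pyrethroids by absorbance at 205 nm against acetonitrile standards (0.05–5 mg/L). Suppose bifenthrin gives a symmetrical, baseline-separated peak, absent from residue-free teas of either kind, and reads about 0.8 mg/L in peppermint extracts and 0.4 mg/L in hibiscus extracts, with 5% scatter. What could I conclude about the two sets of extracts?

The main question is whether solvent standards are valid for extracts containing tea components. Ion suppression is a mass spectrometry problem, whereas absorbances essentially add, so bias here would chiefly require something absorbing beneath the peak. Many compounds absorb at 205 nm, but explaining the difference would take an interferent equivalent to 0.4 mg/L, half the peppermint signal. The clean blanks of both teas and the resolved peak make that unlikely.

Overloading is another possibility. Each injection contains 4–8 ng of bifenthrin, well within the calibrated 0.5–50 ng, alongside roughly 6 mg of ionic liquid. That much salt could disturb the chromatography, but it elutes well before the very hydrophobic bifenthrin, and the symmetrical peak argues against meaningful distortion.

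The extractant also partly dissolves. Of roughly 155 mg added, about 40 mg could dissolve in 5 mL of water, and more with acetonitrile present. Sediment volume and recovery could therefore differ between teas. This affects calculation back to the infusions, but not the measurement of what is in each extract.

The peppermint extracts can be concluded to contain about twice the bifenthrin concentration of the hibiscus extracts: 0.8 versus 0.4 mg/L as injected, or about 1.6 versus 0.8 mg/L in the sediments. With 5% scatter and five replicates, the ratio is roughly 1.85–2.15 at 95% confidence. Extending that ratio to the original infusions would require spiked enrichment factors for each tea.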